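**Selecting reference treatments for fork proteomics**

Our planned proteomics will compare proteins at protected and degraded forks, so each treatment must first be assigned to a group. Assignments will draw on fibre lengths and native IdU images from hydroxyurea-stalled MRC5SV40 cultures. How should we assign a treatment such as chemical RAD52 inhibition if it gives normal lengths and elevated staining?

1. Withhold the "protected" label, because epigallocatechin-inhibited cells keep full-length conventional tracts yet show MRE11-dependent shortening with an S1 nuclease protocol.
2. Spread treated and control cultures directly to establish the baseline.
3. Permeabilise matched cultures and digest before spreading (20 U/mL S1, pH 4.6 zinc-containing buffer, 30 minutes, 37°C) to cut single-stranded DNA.
4. Include enzyme-free mocks, since handling could itself cause shortening.
5. If treated tracts are shorter than controls only with S1, they contain overlooked single-stranded DNA, so exclude that treatment from the protected group.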